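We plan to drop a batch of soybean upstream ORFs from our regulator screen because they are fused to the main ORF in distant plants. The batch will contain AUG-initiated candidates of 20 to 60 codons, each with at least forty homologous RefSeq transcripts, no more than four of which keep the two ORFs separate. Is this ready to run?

You are discarding candidates untested on a single property, which causes trouble when some real cases fall on the wrong side of the rule. In proteomics, a limit of two missed cuts hides the long, authentic peptides left by rapid digestion.

For that to happen here, your batch would need to reach into the range occupied by real regulators. Those can be fused in about a quarter of homologous transcripts, even across distant lineages, which is why plant candidates just below a fused fraction of 0.3 merit experiments.

But four separate transcripts at most, out of forty or more, means that all of yours are at least 90% fused. That is far beyond the known regulatory families, and is what an ordinary protein's beginning should look like. Drop the batch as planned.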